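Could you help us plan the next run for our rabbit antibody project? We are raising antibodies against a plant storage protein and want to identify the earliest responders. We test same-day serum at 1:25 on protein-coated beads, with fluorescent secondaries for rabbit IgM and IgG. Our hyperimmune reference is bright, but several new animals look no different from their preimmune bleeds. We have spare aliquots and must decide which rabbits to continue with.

Keep every rabbit until you have retested. Same-day serum contains complement that can mask modest responses while your reference stays bright; in mice, the loss can be about two- to tenfold. Extra dilution may uncover abundant IgG but will not rescue sparse IgM.

First, incubate spare sera, including preimmune negatives, at 56°C for 30 minutes. Next, assay them at 1:20 beside untreated portions. Then derive each treatment's cutoff from its own negatives. Findings are mixed across laboratories and species, so retain heating only if it sharpens the distinction in your rabbits.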